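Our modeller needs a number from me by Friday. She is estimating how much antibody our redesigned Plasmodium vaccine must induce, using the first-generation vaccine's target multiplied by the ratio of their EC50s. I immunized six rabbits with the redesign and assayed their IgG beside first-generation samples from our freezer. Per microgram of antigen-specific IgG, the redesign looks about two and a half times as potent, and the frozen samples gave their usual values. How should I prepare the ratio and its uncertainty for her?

A quick calculation would cut the antibody target by 60% for an advantage that may not exist. Separate rabbit cohorts can differ two- to threefold in potency per microgram after identical vaccination, and a confidence interval from your two groups would omit that variation. The frozen samples' usual values reassure you only about measurement and storage.

For Friday, label the ratio exploratory and have her also run the model with no advantage. Cohort shifts are thinly documented and could go either way.

To get a usable number, randomize one batch of rabbits among the redesign, the original first-generation regimen and negative controls. Immunize them in one facility over the same period, with equal intervals from last dose to bleed. Quantify specific IgG together, balance groups across plates, and fit each animal's EC50. Send her the geometric mean ratio and confidence interval from the concurrent vaccine groups alone.

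Run the frozen samples as a separate group. If they still reproduce but differ from the fresh first-generation group, that points to cohort or vaccine lot.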